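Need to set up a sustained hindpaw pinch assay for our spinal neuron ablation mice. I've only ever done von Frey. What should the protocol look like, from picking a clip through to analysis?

Clip the plantar skin for 60 seconds, film from below and score paw shaking and licking, both during the pinch and afterward. This measures coping with sustained pain, which can disappear after spinal neuron ablation while von Frey withdrawal stays normal.

Use a small alligator clip delivering about 340 g. A smooth artery clip is an alternative if teeth damage the skin, though weaker clips evoke less licking. Measure the force that just opens the jaws with a spring gauge, mark the bite depth and use one clip throughout. Get the assay on your animal protocol, then pilot on four to six controls, looking for reliable responses with intact skin.

Handle the mice and habituate them for 15 to 30 minutes on three days, in a small clear chamber on glass. On test day, record a baseline, restrain the mouse gently and clip a fold of skin between the footpads and heel. Return it immediately, remove the clip at 60 seconds and inspect the paw, stopping early for bleeding. Film for about five more minutes, since sensitized mice can keep licking after controls settle. A second person helps, since grabbing the same amount of skin is the hardest part. Run one trial per mouse, after any reflex tests. If the clip falls off, use the other paw another day.

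Start with 10 to 12 mice per group, balanced for sex and tested blind in mixed order. Controls should be littermates given the same toxin or virus but lacking the driver. Check rotarod performance, because poor coordination can reduce licking, and confirm the ablation histologically.

Score coded videos in BORIS, which is free. Make shaking time and licking time with the clip on, plus licking after removal, your main outcomes, with latency and bout count secondary, and log jumping and biting at the clip separately. Licking can fall when pain increases, probably because shaking displaces it, so infer reduced pain only if no other pain behavior takes its place. Plot every mouse and compare groups with Welch's t test, or Mann-Whitney if there are many zeros. Keep nonresponders in, since they may be your phenotype.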